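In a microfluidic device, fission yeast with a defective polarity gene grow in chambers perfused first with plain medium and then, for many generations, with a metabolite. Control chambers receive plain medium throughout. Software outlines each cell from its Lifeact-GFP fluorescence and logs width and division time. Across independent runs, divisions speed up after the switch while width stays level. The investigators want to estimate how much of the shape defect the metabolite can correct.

The fluorescence used to draw every outline comes from a peptide that binds actin. Lifeact alters actin dynamics and can partly correct mutant shape, so it may have been acting before the medium changed.

Let normal width be w and the mutant's excess be D. Suppose the reporter removes a fraction a of that excess, and the metabolite removes a fraction b of what remains. The four mutant widths are then:

- Untagged and untreated: w + D
- Untagged and treated: w + D(1 − b)
- Tagged and untreated: w + D(1 − a)
- Tagged and treated: w + D(1 − a)(1 − b)

Rescue, meaning untreated minus treated width, is Db without the tag and Db(1 − a) with it. As a approaches one, a real effect vanishes. This model is only illustrative, but it shows why tagged chambers alone cannot separate small b from large a.

The design follows. Load wild type and mutant, with and without reporter, into both media. Outline all cells without using GFP, and confirm faster growth. Finish with calcofluor, scoring septal width, curvature, number and intensity separately. Compare the untreated mutants to detect suppression. For each independent run, calculate M = untagged rescue − tagged rescue, which here equals Dab. Over n runs, report mean M ± t × s/√n, where s is the standard deviation of M and t has n − 1 degrees of freedom. If baseline or response shifts, use untagged cells and phalloidin.

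Degradation may also keep b small. Delete a degrading enzyme, measure growth over twofold dilutions, and reimage at an effective dose beside untreated double mutants. A higher dose requirement suggests useful breakdown products, stronger rescue suggests the intact molecule, and no shift is ambiguous. Intact action inside cells also predicts weak rescue by the products and none after importer deletion.

Experimental support is limited to one mutant, so M must be measured. A positive value does not prove a shared mechanism.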